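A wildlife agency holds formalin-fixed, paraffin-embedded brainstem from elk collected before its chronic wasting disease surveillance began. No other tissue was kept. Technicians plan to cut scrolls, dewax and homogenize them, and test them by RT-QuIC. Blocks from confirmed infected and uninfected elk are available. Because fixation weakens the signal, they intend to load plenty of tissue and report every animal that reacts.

Concentrated dewaxed brain usually amplifies, but at 10⁻² or 10⁻³ tissue, uninfected samples can react too. Laboratories differ on this, so local controls must decide the loading.

First exclude microtome carry-over. Trim each block's face with a new blade, then take the sample with another. Titrate positives, including weak ones, from 10⁻² to 10⁻⁸ beside dozens of identically processed negatives. Cleanly recut and retest any reacting negative: random signals may fade on repetition, whereas transferred prions can react again.

Next, fix the single dilution that best separates the groups. Try 10⁻⁴ first, meaning 1:1,000 of a 10% homogenate. This value comes from human brain, and elk, especially in early infection, may need heavier loading.

Average the peak fluorescence of four wells. A positive must exceed the negatives' mean plus five standard deviations, with at least two wells rising. If only one rises, add four wells, judge all eight, and recut suspect blocks. Check these settings on independent known elk, and refer reactions confined to concentrated homogenate for immunohistochemistry.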